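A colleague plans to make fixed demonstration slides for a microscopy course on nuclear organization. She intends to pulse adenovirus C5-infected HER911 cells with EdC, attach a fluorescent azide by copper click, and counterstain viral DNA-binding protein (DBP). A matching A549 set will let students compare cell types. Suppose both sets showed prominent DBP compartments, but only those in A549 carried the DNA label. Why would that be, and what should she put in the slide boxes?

That is the outcome she should expect, and the plan needs revising. Adenoviral DNA replicates in HER911 and HEK293 cells, yet EdC does not usefully label it in either line. Students could easily mistake the dark compartments for inactive ones.

The reason has not been established. These cells might have kinases that do not activate EdC, or too little cytidine deaminase to turn it into a usable form.

The working alternative is 5-vinyl-2′-deoxyuridine (VdU). She should give the HER911 cultures 50 µM between hours 16 and 20 of infection, keeping one coverslip free of it for comparison. After fixation, permeabilization, and DBP immunostaining, all of these coverslips need 4 hours at 37°C in PBS containing freshly prepared 50 µM acridine orange–6-methyl-tetrazine (AO-6MT). This dye slips between the DNA bases and detects VdU. Borrowing an ordinary tetrazine, either XFD488-6MT or 5-TAMRA-6MT, would leave her without a useful signal again.

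She should fill the boxes with EdC slides for A549 and VdU/AO-6MT slides for HER911.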